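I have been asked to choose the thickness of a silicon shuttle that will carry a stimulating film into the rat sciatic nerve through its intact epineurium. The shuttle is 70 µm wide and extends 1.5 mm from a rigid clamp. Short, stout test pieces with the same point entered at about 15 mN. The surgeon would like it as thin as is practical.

A nerve is round and mobile, so even a sharp point may skate or roll it aside. I will therefore treat the shuttle as fixed-free, with effective length factor K = 2.

With force F, length L, width w and E = 169 GPa, the thickness t = [12F(KL)²/(π²Ew)]^(1/3) comes to 24 µm. Assuming a pinned tip (K = 0.7) would give 12 µm, with only an eighth of the required bending stiffness. My baseline is 24 µm. I will recheck the force at that thickness, recalculate, and only then add a safety margin.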